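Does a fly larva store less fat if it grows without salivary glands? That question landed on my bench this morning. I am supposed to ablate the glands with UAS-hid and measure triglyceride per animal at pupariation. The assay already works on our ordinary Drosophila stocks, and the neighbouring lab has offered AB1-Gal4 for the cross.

I'll request GawB-derived hsp70-Gal4 instead and never heat-shock it. Its baseline activity in larval glands lets hid destroy them while the animals can still pupariate. AB1 shares a problem with C147, T155 and 34B: hid crosses produce no survivors, likely from expression in indispensable tissue. My incubator will be at 25°C, with all handling below 30°C to avoid body-wide induction. Ablated animals and controls will both eat fresh, moist yeast paste. Survival rates aren't established, so I'll check gland absence and pupariation on a small scale before assaying fat.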